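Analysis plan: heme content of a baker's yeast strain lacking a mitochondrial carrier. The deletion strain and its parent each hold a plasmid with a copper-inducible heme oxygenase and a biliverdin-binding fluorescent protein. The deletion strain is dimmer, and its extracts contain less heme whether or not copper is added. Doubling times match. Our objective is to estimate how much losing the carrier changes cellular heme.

The natural first analysis would use the cultures without added copper as the undisturbed baseline. Those cells may still make some oxygenase, however, and the two strains may respond differently to having heme destroyed. Their deficit could become a surplus once the reporter is gone.

The primary comparison will therefore use empty-vector strains. We will grow them beside induced and uninduced reporter strains, matching medium, heme supply and harvest time, and determine heme chemically per unit biomass.

For each condition, R is deletion-strain heme divided by parental heme. Only the empty-vector R will be attributed to the deletion. Dependence on the construct will be estimated as log(R with reporter) − log(R with empty vector), with a confidence interval from independent cultures.

Pyridine hemochrome and porphyrin fluorescence, corrected with an unheated blank, must agree in direction, or we will report the question as unresolved. Evidence for reversal is sparse and comes from bacteria, so yeast needs this direct test. Interim reports will describe the deficit only as a property of reporter-bearing cells.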